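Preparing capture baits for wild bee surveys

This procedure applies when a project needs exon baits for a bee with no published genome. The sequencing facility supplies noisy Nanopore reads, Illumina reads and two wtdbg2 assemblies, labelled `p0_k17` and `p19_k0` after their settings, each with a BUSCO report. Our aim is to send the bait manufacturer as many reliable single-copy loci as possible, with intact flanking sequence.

1. Compare the identifiers of complete genes from identical BUSCO analyses before choosing a reference. The assemblies use ordinary and homopolymer-compressed k-mers, which can recover different loci despite similar totals. Simply taking the higher score could leave usable loci without baits.

2. Align the two assemblies, because either may continue through a region where the other stops. If the weaker contributes no genes or joins, take the stronger to step 5.

3. Combine complementary assemblies in quickmerge to draw on both. Make the more complete one the query, with `-ml 10000` and `-l` near its partner's N50.

4. Assess all three after equal polishing, since base errors hide genes. Gains are not assured in bees, so retain the merge only if it improves completeness and contiguity at a credible size. Reject appreciable added duplication, which would disqualify good single-copy targets.

5. Polish, purge haplotigs and check against Illumina k-mers before selecting exons, so that errors and redundant copies do not enter the order.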